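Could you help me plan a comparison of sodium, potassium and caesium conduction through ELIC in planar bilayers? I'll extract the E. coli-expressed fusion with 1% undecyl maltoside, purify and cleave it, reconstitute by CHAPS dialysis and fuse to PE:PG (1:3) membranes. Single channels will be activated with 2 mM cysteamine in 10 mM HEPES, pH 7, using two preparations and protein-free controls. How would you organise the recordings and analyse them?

My amplifier will report any conducting pathway, so I first ask what I would see without functional ELIC. Detergent defects or co-purified E. coli porins could give current steps, and protein-free controls would miss the porins. To mislead me, though, they would have to appear with cysteamine, vanish on washout and share a consistent cation-selective conductance. That is unlikely, so I would record each fused bilayer before adding agonist.

I also wonder whether purification and artificial lipids change conduction. Lipids can strongly affect ELIC gating, but the open pore is mostly defined by protein. The PG-rich surface will concentrate cations and may raise conductance, especially at low salt. Reordering the ions would require a substantially ion-specific effect, which I don't expect at matched ionic strength. I would simply report the values as applying to this membrane.

I would therefore go ahead, using symmetrical 150 mM NaCl, KCl or CsCl and interleaving the salts across both preparations. I would adjust each buffer with the matching hydroxide, omit added divalent cations, which inhibit ELIC, and make cysteamine fresh because it oxidises. Using salt bridges and zeroed offsets, I would record from about −100 to +100 mV in 20 mV steps, adding agonist to one side to select channel orientation and washing between applications to relieve desensitisation.

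I would take unitary currents from amplitude histograms of fully resolved openings, then fit slope conductance over the same linear range for each bilayer. Separately, I would measure bi-ionic reversal potentials against sodium, correct for junction potentials and ion activities, and calculate permeability ratios with the Goldman–Hodgkin–Katz equation. A salt dilution would check cation selectivity. I expect all three ions to conduct well, with modest differences, and the conductance and permeability rankings need not match.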